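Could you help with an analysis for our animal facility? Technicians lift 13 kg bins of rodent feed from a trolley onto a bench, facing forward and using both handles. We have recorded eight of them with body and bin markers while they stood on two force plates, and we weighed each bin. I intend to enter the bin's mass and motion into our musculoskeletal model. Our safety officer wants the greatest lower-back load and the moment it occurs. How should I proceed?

Since you need the peak's size and timing, plan a session with measured hand forces.

Your model would give each hand F = −(m/2)(a − g), where m is bin mass, a its acceleration and g the gravity vector. This assigns the technician the whole weight while the trolley or bench still bears some, just when spinal load tends to peak. Peaks can come out up to about a quarter too high, early at pickup and late at placement. Welding a model bin to the hands does no better.

1. Fit six-axis load cells to both handles and record them simultaneously with the plates.
2. Use the bin markers to transform forces, moments and application points into laboratory coordinates. Apply these as external loads throughout the cycle, leaving out the bin's mass so that it is not counted twice.
3. For your existing recordings, find pickup and placement from the bin's vertical trajectory. First movement need not mean full hand support.
4. Split each handling phase into quarters and extract early and late peaks separately. Treat those in the outer quarters as provisional.
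5. Inspect the vertical pelvis residual, the artificial force that balances the model against your measured ground reactions. Its peak should stay below 5% of peak net external force, and its root-mean-square (RMS) below 5% of RMS net external force. The peak matters most, because averaging can hide a brief error. Distrust spinal loads at any spike.
6. Report mid-phase loads with more confidence, but never as the task maximum. Describe unverified peaks as uncertain in size and timing and more likely high than low, and validate them before your officer applies injury limits.

The evidence is thin, differs between laboratories and concerns simulated resultant force rather than measured compression. Instead of applying a correction factor, process your new recordings both ways to see what holds for your bins.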